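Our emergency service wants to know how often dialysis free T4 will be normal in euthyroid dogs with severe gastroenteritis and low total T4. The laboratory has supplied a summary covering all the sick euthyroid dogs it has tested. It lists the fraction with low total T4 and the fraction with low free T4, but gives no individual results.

Start with N sick dogs. Illness lowers total T4 in tN of them and free T4 in fN. Assume that free T4 is low only when total T4 is low, and that high results are rare.

All fN low results then fall among the tN dogs, leaving tN − fN normal. The proportion we want is therefore

p = (tN − fN)/tN = 1 − f/t.

The obvious answer, 1 − f, is larger because it spreads those same low results over every dog. Suppose t = 0.30 and f = 0.15. Then 85% are normal overall, but only 50% in the subgroup.

Direct counts avoid these assumptions, so check p by asking the laboratory for results from similarly ill euthyroid dogs with low total T4, using its current kit. Measurement conditions can change p greatly. Limited, conflicting evidence puts it between about 0.4 and nearly 1, with the cause unresolved, so quote that range wherever local data are lacking.

Every dog in this derivation is euthyroid, so low free T4 during illness cannot establish hypothyroidism. Retest after recovery, two to four weeks after discharge.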